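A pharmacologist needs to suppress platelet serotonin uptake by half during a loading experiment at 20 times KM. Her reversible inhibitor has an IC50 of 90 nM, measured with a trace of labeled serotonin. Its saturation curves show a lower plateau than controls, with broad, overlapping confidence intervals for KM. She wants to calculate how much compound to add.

The IC50 was measured on mostly resting transporters, but it will be applied to busy ones. Resting carriers face outward, whereas cycling carriers queue facing inward before their slow return. Overlapping KM intervals cannot show that both populations are equally sensitive.

Let Kic and Kiu be the apparent inhibition constants at rest and at saturation. Each scales its own term in the rate law:

v = Vmax[S]/{KM(1 + [I]/Kic) + [S](1 + [I]/Kiu)}.

Writing θ = [S]/(KM + [S]) and calling the uninhibited rate v0 gives

v0/v = 1 + [I]{(1 − θ)/Kic + θ/Kiu}.

Uptake is halved when v0/v = 2, so

1/IC50 = (1 − θ)/Kic + θ/Kiu.

Her tracer assay supplies Kic, but at θ = 0.95 she mainly needs Kiu. If inward preference triples potency, 90 nM would block 75% of uptake, and 30 nM would suffice.

That factor is only a thinly supported guide. She should titrate inhibitor in parallel at trace, KM and loading concentrations, with linear uptake and matched preincubation, and use the IC50 at the loading concentration.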